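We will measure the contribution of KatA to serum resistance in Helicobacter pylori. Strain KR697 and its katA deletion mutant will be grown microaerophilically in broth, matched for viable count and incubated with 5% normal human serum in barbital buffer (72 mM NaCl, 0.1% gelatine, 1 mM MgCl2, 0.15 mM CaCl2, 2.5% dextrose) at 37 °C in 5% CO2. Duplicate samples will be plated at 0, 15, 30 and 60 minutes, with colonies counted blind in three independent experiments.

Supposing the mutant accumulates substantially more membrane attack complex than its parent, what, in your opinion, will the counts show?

Let's start with what a colony tells us: a cell survived the incubation and could still grow. H. pylori is Gram-negative and susceptible to complement, so substantially more membrane attack complex should mean fewer colonies.

What else could lower the count? We have a microaerophile without catalase in nearly atmospheric oxygen, so peroxide damage could mimic serum killing. To mislead us, though, it would have to kill a sizeable share of the mutant within an hour. Catalase mutants generally tolerate brief handling in air, and we have added neither peroxide nor phagocytes. The CO2 helps, the dextrose makes the low-salt buffer roughly isotonic, and the gelatine is protective.

Now suppose KatA made no difference to complement attack. We would expect the two strains to decline together in active serum and stay roughly level in heat-inactivated serum. Oxidative death would instead pull the mutant down without active complement too. Heat-inactivated serum and buffer-only tubes would document that distinction, and we would expect little loss in either over 60 minutes.

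So, with calcium and magnesium present to support complement, we should see matched counts at time zero followed by a faster fall for the katA mutant. The gap will probably be apparent by 15 to 30 minutes, depending on the serum's potency. The parent may also decline considerably by 60 minutes, but its survival curve should lie above the mutant's, consistent with KatA contributing to serum resistance.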